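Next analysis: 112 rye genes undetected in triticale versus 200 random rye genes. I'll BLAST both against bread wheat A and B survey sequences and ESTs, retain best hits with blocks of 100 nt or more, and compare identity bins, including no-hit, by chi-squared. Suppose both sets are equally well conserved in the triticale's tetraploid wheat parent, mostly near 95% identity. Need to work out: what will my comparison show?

Let's imagine we got a convincing difference that wasn't real, and work backwards. The step our random genes can't check is the substitution of bread wheat for the actual tetraploid parent. A gene could be present in that parent but missing from bread wheat or its survey assembly, giving us a false no-hit or a weaker paralogue. However, bread wheat's A and B genomes came from tetraploid wheat, and shared genes are typically around 99% identical or better, much closer than either is to rye. Gaps should also affect both sets similarly. With 112 and 200 genes, we'd need roughly a ten-percentage-point excess of no-hits in one set to produce a clear difference, and nothing here suggests losses that selective.

Next, could the search favour one set? Undetected genes might be weakly expressed and so scarce among ESTs, or have short exons that miss our 100-nt cutoff. That could matter with ESTs alone, but the genomic surveys don't depend on expression, and most genes have at least one long enough exon. At 95% identity, BLAST will find such blocks easily. D-genome ESTs may supply some best hits, but at similar identities for both sets.

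Finally, we might worry about how the 112 were chosen. Wheat reads can be mistaken for rye when the copies are very similar, which could enrich an undetected list for divergent genes. But we've supposed equal conservation in the parent, so that enrichment isn't present here.

We should therefore see two similar distributions, both peaking in the bins around 95%, with small, comparable no-hit fractions and most likely a non-significant chi-squared result. We should merge bins with expected counts below about five. Our reading would be that there is no evidence that the undetected rye genes are more or less conserved in wheat than rye genes generally.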